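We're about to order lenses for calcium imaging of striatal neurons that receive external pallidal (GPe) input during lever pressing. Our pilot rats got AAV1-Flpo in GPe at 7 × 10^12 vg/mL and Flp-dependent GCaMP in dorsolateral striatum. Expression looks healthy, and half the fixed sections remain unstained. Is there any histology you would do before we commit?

Yes, test which way the virus traveled. Healthy expression could be retrograde, although this combination seems to reach mostly GPe recipients despite the far heavier reverse pathway. Other groups' results are inconsistent, so confirm it locally.

Prepare two references: anterogradely labeled GPe terminals, which strongly prefer matrix, and FluoroGold from GPe, which labels matrix and striosomal neurons evenly. Outline striosomes with mu-opioid receptor staining. Using equal neighboring areas within the reporter's spread, calculate matrix/(matrix + striosome) per animal. Proceed if GCaMP cells shift strongly toward the terminal pattern. If they match FluoroGold, suspect retrograde labeling.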